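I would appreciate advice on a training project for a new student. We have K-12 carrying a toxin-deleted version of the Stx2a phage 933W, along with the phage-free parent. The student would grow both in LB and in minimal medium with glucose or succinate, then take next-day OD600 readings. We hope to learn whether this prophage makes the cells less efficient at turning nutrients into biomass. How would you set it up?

Have the student read OD throughout the 24 hours, because a next-day value cannot separate biomass never made from biomass made and lost. Some K-12 lysogens of the O104:H4 phage do lose most of their density in LB after growing normally. You should not presume that yours will. Toxin-deleted 933W can be undetectable in uninduced K-12 cultures, whereas toxin-deleted phages of the outbreak phage's replication type can be plentiful. Release alone does not tell you what OD will do, so look directly.

Run three cultures per strain in each medium under your usual containment, keeping samples from the exponential starter and the end. Wherever the lysogen's plateau is as steady as the parent's, final OD is usable.

If yield is low, boil 50 μL of each saved sample for 10 minutes. Since stx2a is deleted, quantify a retained phage gene against gapA, and calculate the change from the starter as 2^(−ΔΔCt). Falling OD with a rise in the thousands probably means phage lysis. Falling OD with little change needs plating and microscopy.

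Let the student pursue nutrient efficiency in media where yield is reduced without a fall, provided the ratio is flat or unrelated to the shortfall across media.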